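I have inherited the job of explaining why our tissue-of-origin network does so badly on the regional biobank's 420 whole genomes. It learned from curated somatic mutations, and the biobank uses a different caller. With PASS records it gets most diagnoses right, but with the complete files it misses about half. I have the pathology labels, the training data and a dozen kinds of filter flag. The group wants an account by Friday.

A dozen flags tempt me to write "general noise", but that would assume the damage is evenly shared. One false substitution recurring in a particular context could explain most of it, perhaps four-fifths, by tilting every genome in the same direction. That figure has little evidence behind it, so I need my own.

I'll set aside a third of the tumours. For the rest, I'll plot 96-class spectra of failed, PASS and training calls, matched by diagnosis. A class swollen in kidney, breast and bowel alike is my suspect, especially if it sits in single-base runs.

The decisive test is to drop only that class's flagged calls, leave every other failure in, and rerun the frozen network. My measure is (new accuracy − complete-file accuracy) / (PASS accuracy − complete-file accuracy). I'll test each suspect, then see whether the winner beats dropping equally many other failures in the reserved third.

Friday's recommendation will still be full filtering, but I may be able to name what does the harm.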